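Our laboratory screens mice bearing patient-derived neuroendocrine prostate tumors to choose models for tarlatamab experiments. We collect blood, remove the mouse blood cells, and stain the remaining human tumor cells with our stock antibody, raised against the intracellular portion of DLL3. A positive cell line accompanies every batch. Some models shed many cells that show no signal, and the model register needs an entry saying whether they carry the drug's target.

Entering "target absent" is customary, but altered tail splicing might erase this antibody's epitope while sparing tarlatamab's. Control lines cannot reveal a model's splicing. Evidence is limited, so check directly.

1. Enter "cytoplasmic epitope not detected," because only that was measured.
2. Stain unpermeabilized cells from untreated mice for the extracellular domain, because the drug binds there.
3. Sequence the transcript's tail-encoding region beside a positive control, because total counts conceal isoforms.
4. Compare both results before rejecting models. Surface staining with altered splicing suggests a false negative, whereas two negative stains with little RNA suggest low expression.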